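When you express proteins directly from the Drosophila Ubi-p63E promoter, you may rear larvae at 18°C for polytene spreads and keep other crosses at 25°C. It is natural to expect equal protein levels from a constitutive promoter, or less in the cold, as with GAL4/UAS. Instead, in adult msl-1-null females co-expressing wild-type MSL1 and MSL2-FLAG from Ubi-p63E at the 86Fb landing site, both proteins are more abundant at 18°C than at 25°C. The difference shows on whole-fly immunoblots with lamin Dm0 as the loading control, though its size isn't established.

The cause is unknown. It could lie with the promoter or with the proteins themselves.

Larvae reared at 18°C may also carry extra protein, but the increase isn't established for larvae or salivary glands. Nor is it established for males, mutant MSL1, either transgene alone, or other proteins, sites or promoters. In those cases, assume neither an increase nor equal levels.

Dosage matters in this system. Two Ubi-driven copies already give adult males nearly three times the normal MSL1 level. In msl-1-null males, replacing one of two copies of the N-terminal substitution mutant MSL1(GS) with an MSL2 transgene partly restores viability, although the same swap does not rescue MSL1(Δ1-15) or MSL1(Δ41-65). A dosage shift from cooling might mask some defects, but severe ones still show. MSL1(GS) and MSL1(Δ41-65) bind the X chromosome poorly even in MSL2-expressing female larvae reared at 18°C.

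1. Compare mutants and controls at the same temperature and transgene copy number.
2. Before comparing across temperatures, split one cross between 18°C and 25°C. Blot sex- and stage-matched samples of the tissue you assay, such as third-instar salivary glands for polytene spreads, on one gel with twofold dilutions and a total-protein loading control. Probe for the transgenic protein and its partners, and confirm any difference with an independent rearing.
3. If levels differ in either direction, the first thing to try is running the assays you plan to combine at one temperature.

When levels in your tissue are similar, the usual practice of rearing at two temperatures needs no dosage adjustment. Otherwise, do not combine localization at 18°C with viability or chromatin profiles at 25°C until the key result holds at a shared temperature.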